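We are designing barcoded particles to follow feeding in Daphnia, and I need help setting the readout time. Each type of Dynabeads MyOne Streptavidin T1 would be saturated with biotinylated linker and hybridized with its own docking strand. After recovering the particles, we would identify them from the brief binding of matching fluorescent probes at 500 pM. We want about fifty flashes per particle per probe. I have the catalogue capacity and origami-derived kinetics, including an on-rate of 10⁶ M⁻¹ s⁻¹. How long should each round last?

The usual calculation multiplies catalogue capacity by on-rate and probe concentration, which assumes every nominal site yields visible binding. On the related C1 beads, saturated with linker and then hybridized, transient-binding imaging (DNA-PAINT) counts about a thousandfold fewer sites. T1 beads may or may not behave alike. If they do, rounds timed from the catalogue would leave most barcodes blank.

Run a pilot on each particle type and a noncomplementary control. Cover whole beads using inclined illumination and an astigmatic lens, recording 100 ms frames for 30 minutes and diluting the probe if spots overlap. Cluster localizations by bead, merge consecutive detections at one spot, and subtract background to obtain E events.

At 500 pM, the site number N is roughly E/0.9. Refine it by simulating binding with your on- and off-rates until E is reproduced, and report origami-equivalent accessible sites.

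If N is near capacity, keep the catalogue calculation. If it is far lower, retain the same on-rate and allow about 50/(0.0005 × N) seconds per round, using your sparsest particle type.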